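What a search finds depends on which forms it has been taught to recognise. I have been reading about scabies microscopy, where readers look for mites, eggs and droppings. Scraping chops up mites and hatching splits eggs, and those pieces can pass for dirt. Giving fragments their own categories, with reference pictures, lets them be counted. The general problem is a definition narrower than the thing sought.

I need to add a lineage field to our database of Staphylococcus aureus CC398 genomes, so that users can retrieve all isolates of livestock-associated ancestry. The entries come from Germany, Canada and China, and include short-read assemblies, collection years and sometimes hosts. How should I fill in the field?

I would be applying one rule across populations that may contain different forms, and any form outside the rule would become unsearchable. The obvious rule, the three canonical SNPs, recognises the classic Western livestock lineage, my equivalent of the intact mite. Searches would omit other animal lineages without warning.

China has just such a clade, animal-adapted but "human" by those SNPs, so it needs its own category. My reference pictures will be regional animal genomes, included in a recombination-masked core-genome tree. I will assign entries by supported clade as classic livestock, regional livestock, human-associated or unresolved. For the regional label, I will check for missing immune evasion genes and farm markers such as tet(L) rather than tet(M), never relying on one gene. A livestock search will return both livestock categories.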